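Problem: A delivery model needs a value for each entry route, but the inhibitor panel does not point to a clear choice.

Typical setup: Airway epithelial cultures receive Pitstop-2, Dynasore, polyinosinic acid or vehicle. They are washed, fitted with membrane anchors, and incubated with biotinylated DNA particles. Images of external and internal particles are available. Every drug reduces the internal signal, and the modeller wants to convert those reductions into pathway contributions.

Likely cause: Pretreatment can reduce attachment as well as entry, including attachment through cholesterol or click anchors. Expect external signal to be below control too. Entering the internal reductions directly into the model would count lost binding as blocked transport.

Remedy: Work through these steps, giving most attention to steps 4 to 6.

1. Test a range of each drug against cell health and surface binding. The usable range may be narrow, and 20 µM Pitstop-2 can already stress cells.

2. Use the same buffer and order of additions throughout. Measure anchor loading with a fluorescent complementary strand.

3. Fix, saturate external particles with one streptavidin colour, permeabilise, and apply a second colour. Confirm that the second is nearly absent from unpermeabilised cells.

4. Subtract background and obtain signals per cell. Compute S = treated surface / vehicle surface and I = treated internal / vehicle internal. Never compare raw brightness between dyes.

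5. Read the ratios together. When I is well below S, entry is probably impaired. When they are similar, mark that route as unresolved in the model.

6. Titrate particles or anchors in vehicle cultures and plot internal against surface signal. Look for treated cultures lying below the curve. This is safer than relying on I/S, because uptake is not proportional to binding.

7. Check each proposed route using another attachment chemistry, particles without anchors, and binding at 4 °C.

Give the modeller separate estimates for attachment and entry. These drugs have overlapping effects, so do not force their contributions to sum to one.

Limits: Evidence for the binding loss is narrow, its mechanism is unknown, and some of these controls rest on reasoning alone. Drug rankings may differ in your cultures. Particles may still accumulate outside in some systems, particularly if they were bound before the drug arrived.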